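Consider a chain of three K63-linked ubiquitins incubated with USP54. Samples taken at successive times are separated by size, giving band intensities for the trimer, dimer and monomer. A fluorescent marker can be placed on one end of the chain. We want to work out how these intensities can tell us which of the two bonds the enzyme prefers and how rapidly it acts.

Either cut yields one monomer and one dimer, so size alone cannot identify the bond. Marking the proximal ubiquitin resolves this: cutting beside it releases fluorescent monomer, while cutting the distal bond leaves fluorescent dimer.

With substrate well below KM, the intact fraction f follows df/dt = −(kcat/KM)[E]f. Hence f = exp(−k_obs·t), where k_obs = (kcat/KM)[E].

Now suppose labeling scales activity by an unknown factor a. We measure k_obs = a(kcat/KM)[E], and the curve cannot separate a from the enzyme's own efficiency. Raising [E] speeds the decay without revealing a. The convenient tetracysteine/FlAsH label creates this difficulty, because FlAsH impairs USP54 by an amount that cannot be assumed. We therefore need another dye and an unlabeled reference, which leads to these steps.

1. Create one labeling site by replacing an acceptor ubiquitin's final glycine with a short tail containing a lone cysteine. It can then only be proximal.
2. Join it, in tenfold excess, to 180 µM K63 diubiquitin using E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C. After the dimer is consumed, purify by cation exchange.
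3. Attach TAMRA–maleimide at 1.1 equivalents in PBS with 1 mM TCEP, allowing one hour at room temperature. Follow with a 5 mM DTT quench, dialysis and size exclusion.
4. Test whether a is near one before optimizing anything. Fix [E] using unlabeled chains and compare matched digests by Coomassie. Trace any slowing with undyed tagged chains and with unlabeled chains plus free dye.
5. Follow 3 µM substrate with, initially, 300 nM USP54 in PBS and 5 mM DTT at room temperature for 1–60 minutes. Image 4–12% Bis-Tris gels for fluorescence before staining, and assign the bond at low conversion.
6. Fit f, calling the rate apparent because 3 µM need not be below KM. For kcat/KM, monitor polarization of 50 nM substrate at roughly 0.06–4 µM enzyme and take the linear slope of k_obs versus [E].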